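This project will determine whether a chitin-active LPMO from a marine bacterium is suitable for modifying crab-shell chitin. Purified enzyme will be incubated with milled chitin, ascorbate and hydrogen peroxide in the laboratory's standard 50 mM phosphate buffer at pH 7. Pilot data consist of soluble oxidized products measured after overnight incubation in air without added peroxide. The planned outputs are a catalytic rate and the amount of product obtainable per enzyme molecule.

Product from an LPMO depends on copper reduction, cleavage by the reduced enzyme and enzyme lifetime, and a buffer can affect these differently. Phosphate can impose roughly tenfold slower reduction and earlier inactivation without changing the initial rate. The pilot cannot exclude this, because reactions in air are usually limited by slow peroxide generation. Evidence is confined to two enzymes at one pH, and bacterial origin does not guarantee insensitivity.

**Design.** Phosphate and Bis-Tris will each be compared with MOPS at identical pH and temperature.

**Preliminary screen.** Phosphate will be titrated from 0 to 500 mM into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM H₂O₂. Initial slopes at 469 nm will flag inhibition but will not stand in for chitin cleavage.

**Primary outcomes.** Complete, rapidly quenched time courses on chitin will begin with 100 µM ascorbate and 100 µM H₂O₂. Enzyme will be diluted, to about 50 nM if fast, until the early slope is measurable. That slope and the final product will each be divided by enzyme concentration.

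**Lifetime.** Reactions that plateau with residual peroxide will receive fresh enzyme. Resumed peroxide consumption will be scored as inactivation.

**Limitation by reduction.** Ascorbate (25–800 µM) and chitin loading will be varied independently. A larger buffer effect at low levels will suggest limiting reduction, although this pattern is only inferred for phosphate. High-ascorbate yields will be flagged because released copper can produce additional peroxide.

**Reduction rate.** Where feasible, anaerobic stopped-flow fluorescence will give k_red as the slope of observed rate constant versus ascorbate concentration. We will regard reduction as nonlimiting if k_red × [ascorbate] is much greater than turnover per enzyme divided by cleavages per reduction, provisionally twenty.

**Reporting.** Reduction, initial rate and total turnover will appear separately for each named buffer. No single factor will be used to convert between buffers.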